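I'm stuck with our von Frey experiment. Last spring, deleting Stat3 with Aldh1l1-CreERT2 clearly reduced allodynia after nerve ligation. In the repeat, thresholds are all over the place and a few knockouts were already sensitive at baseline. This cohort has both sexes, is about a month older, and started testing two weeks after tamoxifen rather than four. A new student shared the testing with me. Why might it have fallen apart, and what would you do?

My best bet is the shorter wait after tamoxifen, with the second tester adding scatter. Sensitivity at baseline can't be a response to ligation, so I wouldn't doubt the spring result yet. I'd consider the causes in this order.

1. At two weeks, mice may still be recovering from tamoxifen and the injections, and STAT3 loss may be less complete. Go back to four weeks, and give Cre-negative floxed littermates identical dosing.
2. Testers differ in filament placement and what they count as a withdrawal, and an unfamiliar handler can shift thresholds. Use one blinded tester per cohort, and train the student on spare mice until your scores agree.
3. Sex can affect both baseline thresholds and glial contributions to allodynia. Balance the groups, test males and females in separate sessions, and include sex in the analysis.

An extra month of age is unlikely to matter much in adults.

The quickest check is to plot the existing baselines by tester, sex and cage, with genotype marked. Then have both of you score the same mice blind, using the uninjured paw if they're already ligated. Consistent disagreement points to technique, while thresholds that have recovered by four weeks with the same tester point to tamoxifen. If only knockouts stay sensitive, add tamoxifen-treated Cre-only mice to separate a Cre effect from Stat3 loss, which also occurs outside the spinal cord with this driver.

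For the repeat, habituate mice on the mesh for an hour on two or three days, then take two or three baselines at the same time of day. Set exclusion criteria beforehand, keep one surgeon, and test on days 3, 7, 14 and 21. Check for fight wounds too, as they can distort thresholds.

Save the lumbar cords from this cohort and stain for phospho-STAT3 with SOX9 to confirm deletion. If that looks good but the scatter persists, rerun the exact spring conditions before adding the second sex.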